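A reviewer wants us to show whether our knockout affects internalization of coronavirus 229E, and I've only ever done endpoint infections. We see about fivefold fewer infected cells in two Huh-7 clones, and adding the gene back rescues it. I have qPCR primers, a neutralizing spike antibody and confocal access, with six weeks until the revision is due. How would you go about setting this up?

I'd use a cold-binding, protease-protection qPCR assay as the main experiment, backed by confocal imaging. Run parental cells, both clones and the rescue in triplicate, on three separate days. First check surface CD13 (aminopeptidase N) by flow or unpermeabilized staining, since less receptor could explain your whole phenotype.

Bind virus at an MOI of about 1 to 5 for an hour on ice, wash three times cold, and harvest one set to measure binding. Shift the others to your usual infection temperature for 0, 15, 30 and 60 minutes. Chill, remove surface virus with proteinase K (try 0.5 mg/mL for 30 to 45 minutes on ice), stop with PMSF, then pellet and wash the detached cells before extraction. Normalize viral RNA to a housekeeping gene and express protected RNA as a fraction of bound. Pilot the stripping first: it should remove at least 90 to 95% of the signal from unwarmed cells. If it doesn't, increase the digestion or try trypsin.

For confocal, compare 0 and 30 to 60 minutes, staining spike before permeabilization and again afterwards in another colour. Internal particles carry only the second label. You'll probably need concentrated virus, plus uninfected controls and blinded counts of around 50 cells per condition.

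If either method struggles, add your neutralizing antibody at intervals after warming and count infected cells, normalizing each line to its own untreated control. Confirm that it neutralizes already bound virus, because a purely receptor-blocking antibody may not. Pilot from 5 minutes to about four hours in parental cells to bracket half-maximal escape. Escape timing depends on the antibody as well as the virus and cells and can lag behind uptake, so report the relative delay between lines and don't call it an internalization time.

Less bound RNA points to attachment, while normal binding with a smaller protected fraction points to internalization. If both are normal, the defect lies later, in fusion or replication, which still answers the reviewer. Spike pseudoparticles with a VSV-G control would help separate those.

Allow two weeks for pilots, two for replicates and two for repeats and writing, and start growing a high-titre stock now.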